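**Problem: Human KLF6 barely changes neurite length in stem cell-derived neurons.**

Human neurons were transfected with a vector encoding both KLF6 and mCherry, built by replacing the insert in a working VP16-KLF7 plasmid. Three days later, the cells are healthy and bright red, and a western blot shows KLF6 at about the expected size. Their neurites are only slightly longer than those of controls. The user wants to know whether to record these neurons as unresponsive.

**Possible cause:** Look on the plasmid map for a 2A peptide joining KLF6 to mCherry. This configuration can cost KLF6 well over half of its effect on outgrowth, and success with VP16-KLF7 offers no assurance. The mechanism is unsettled, with leftover 2A residues, incomplete separation and reduced expression all possible. Red cells and a normal-looking band show that protein is made, but they cannot show that it is fully active.

**Remedy:** Repeat the assay without the linkage before recording a negative.

1. Build a CMV plasmid in which untagged KLF6 ends at its own stop codon, along with a matching EBFP control.
2. Combine four parts of either plasmid with one part EGFP plasmid, holding total DNA constant.
3. Immunostain for KLF6. Aim for elevated signal in about nine of ten green neurons, and adjust the mixture if overlap is poor.
4. After two to three days, trace at least 200 green neurons per condition, and compare means from three or more independent cultures.

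**Caution:** Support for this explanation is narrow and comes from rat cells. Run your original vector in neighboring wells to learn whether it applies to yours.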